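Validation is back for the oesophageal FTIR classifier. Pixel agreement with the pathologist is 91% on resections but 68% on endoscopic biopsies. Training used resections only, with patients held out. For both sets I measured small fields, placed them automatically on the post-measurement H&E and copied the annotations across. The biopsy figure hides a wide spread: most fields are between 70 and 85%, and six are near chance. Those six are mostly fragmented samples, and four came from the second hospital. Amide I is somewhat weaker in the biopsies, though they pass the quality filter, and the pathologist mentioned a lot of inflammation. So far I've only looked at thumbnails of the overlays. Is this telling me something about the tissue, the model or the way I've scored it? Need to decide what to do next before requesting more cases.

I suspect scoring for the six near-chance fields, plus a real, smaller drop on biopsies. Fragments are easily misplaced, which makes the copied labels wrong. I'd hold off requesting cases until you've done three checks.

- Inspect overlays at full resolution, including some good biopsies and resections. With predictions hidden, re-place fields using gland and lumen landmarks, then rescore. Recovery points to registration. If misplaced fields had tissue lying over glass, check whether your script maximises plain mutual information between cluster maps, which can count that as agreement. If so, label background in both images and use restricted mutual information, which softly penalises pairing tissue with background. Exclude unplaceable fields on alignment criteria alone, and report how many.

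- On verified fields, examine the confusion matrix and rescore both sets without a two or three pixel margin at annotation boundaries. Errors at edges suggest alignment or mixed pixels. Have the pathologist mark inflammation and crush blind to predictions, since errors concentrated there suggest tissue underrepresented in training.

- Plot errors against amide I intensity and hospital. Thin sections and edge scattering can pass a quality filter. Compare same-class spectra between hospitals for paraffin residue or processing differences, though four of six is too few to blame the site.

If realignment only brings the six up to the others, you'll still be around 70 to 85%, so expect a remaining gap. If it follows signal strength, fix preprocessing or sectioning first. If it follows inflammation or site, request inflamed biopsies from both hospitals for training, keeping fresh patients for the final test.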